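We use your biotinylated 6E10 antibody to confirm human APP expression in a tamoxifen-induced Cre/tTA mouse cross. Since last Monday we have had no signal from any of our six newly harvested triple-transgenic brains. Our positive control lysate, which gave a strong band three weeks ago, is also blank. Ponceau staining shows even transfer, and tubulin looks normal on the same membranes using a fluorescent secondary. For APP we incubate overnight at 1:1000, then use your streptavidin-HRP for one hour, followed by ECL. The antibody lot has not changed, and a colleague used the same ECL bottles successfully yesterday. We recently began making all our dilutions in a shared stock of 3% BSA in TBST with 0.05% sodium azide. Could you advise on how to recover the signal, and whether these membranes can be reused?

The sodium azide in your new diluent is the most likely cause. Azide inhibits HRP, so diluting streptavidin-HRP in it can blank every lane, including the positive control, while leaving fluorescent tubulin detection unaffected. It is fine for the overnight primary, provided you wash well afterward.

Your membranes should be reusable without stripping. Wash them four times for 10 minutes in azide-free TBST, then incubate for one hour with fresh streptavidin-HRP at your usual dilution in azide-free 3% BSA/TBST. Wash again and develop. Avoid milk, since its biotin can interfere. If bands are weak, repeat the overnight 6E10 incubation at 1:1000 and the detection steps. Any dried PVDF needs a brief rewetting in methanol first.

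For a quick check, dilute the conjugate in each buffer, leave for an hour, and add a few microliters of each to ECL. Light from only the azide-free sample confirms the diluent is responsible. If neither glows, replace the conjugate.

If the conjugate works but the positive control stays blank, probe with a fluorescent anti-mouse secondary, which also recognizes biotinylated 6E10. A band around 100 to 130 kDa points to a biotin detection problem, while no band calls for fresh antibody and control lysate. Wait until that control works before drawing conclusions about induction in your mice.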